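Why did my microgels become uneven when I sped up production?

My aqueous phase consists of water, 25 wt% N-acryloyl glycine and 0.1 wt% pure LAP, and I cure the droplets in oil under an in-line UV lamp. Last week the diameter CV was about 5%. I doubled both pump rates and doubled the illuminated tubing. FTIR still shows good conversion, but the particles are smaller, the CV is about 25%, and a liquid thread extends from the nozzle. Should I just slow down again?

Yes, slow down. The thread indicates jetting, which faster flow promotes. The initiator would also be a suspect if you used a powder such as water-dispersible TPO, whose surfactant carrier lowers interfacial tension and can spoil dripping at only 0.1 wt%. Your pure LAP brings no such carrier, so leave its loading alone. Return to last week's rates, then increase them gradually, stopping while droplets still detach regularly near the nozzle. Size about 100 particles at your chosen setting to confirm that the CV is below 10%.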